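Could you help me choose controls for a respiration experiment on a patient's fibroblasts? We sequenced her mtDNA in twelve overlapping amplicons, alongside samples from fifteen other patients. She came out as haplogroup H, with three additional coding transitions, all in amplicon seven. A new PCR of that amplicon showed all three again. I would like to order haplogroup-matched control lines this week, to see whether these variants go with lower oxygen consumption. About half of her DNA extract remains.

Hold the order until you have confirmed that she is H. Your repeat supports the three variants, but the haplogroup rests on eleven amplicons you have not retested. When a mix-up occurs, the odd amplicon is usually foreign, yet it can be the patient's only contribution.

1. See whether the three variants are ordinary markers of another haplogroup, particularly one among your other patients.

2. Most importantly, amplify the other eleven afresh from her extract and read their diagnostic positions. Leftover products would simply repeat any swap. Make sure your repeat of seven also came from that extract and covered its full length and overlaps.

3. Assign each amplicon its own lineage. If the others now side with seven, redo her whole genome, because H controls would be mismatched. If everything reproduces and one lineage fits, accept the variants as private. Two persistent lineages call for checks on contamination and nuclear copies.

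4. Inspect expected markers and raw overlap reads, and examine any near-identical genome in the batch for an exchange.

Then order controls to match the verified haplogroup.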